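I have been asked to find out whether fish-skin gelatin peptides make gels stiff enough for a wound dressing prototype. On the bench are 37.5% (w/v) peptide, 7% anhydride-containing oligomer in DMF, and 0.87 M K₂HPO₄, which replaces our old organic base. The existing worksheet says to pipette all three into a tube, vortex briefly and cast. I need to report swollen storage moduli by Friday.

Before I judge this material, I need to change that worksheet. Concentrated phosphate can precipitate gelatin peptides on contact, probably by local salting out. With oligomer already in the tube, cross-linking would start in an uneven mixture, and I might blame the fish gelatin for the resulting soft discs. Adding phosphate last would still leave the solid dissolving during the reaction.

So I will combine 160 µL of peptide with 40 µL of phosphate first and mix thoroughly for at least 30 s, until completely clear. I will keep the full dose even if it turns white, since the base keeps the amines reactive. Only then will I add 200 µL of oligomer, start the timer, vortex for 5 s and cast promptly.

The evidence for this order is limited, and I cannot assume it carries over to fish peptides. My first job is therefore to check that one tube really clears. Next comes a test disc, allowing roughly triple the old gelation time. Finally, I will compare washed discs with organic-base controls for swollen modulus, water content and salt-corrected dry mass.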